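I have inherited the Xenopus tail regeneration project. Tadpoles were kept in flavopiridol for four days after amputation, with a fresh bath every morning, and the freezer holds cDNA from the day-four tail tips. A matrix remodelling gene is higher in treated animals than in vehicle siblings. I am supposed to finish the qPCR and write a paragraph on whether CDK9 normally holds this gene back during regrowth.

What do I actually know about the kinase on day four? Fresh baths only tell me that drug was supplied. In zebrafish larvae, polymerase II Ser2 phosphorylation can return to normal within about three days of such dosing, and a gene that first dropped can end up elevated. That evidence is thin, so I must establish the timing in tadpoles myself.

Blotting the endpoint would not settle it, since an mRNA can bounce back while phosphorylation is still down. Above all, I need early tissue. I'll repeat the treatment and take RNA and protein from tail tips in both groups at three hours, then daily. I'll probe for phospho-Ser2, total polymerase II, Cdk9 and a loading control, and divide normalised phospho-Ser2 by the matching vehicle value.

The first point clearly below one gives me the gene's direction. A drift back towards one suggests adaptation, with rising Cdk9 merely a hint. I'll then check the direction with a knockdown verified at the protein level. Today's paragraph can only say that expression is higher after prolonged treatment, possibly through compensation, and that kinase activity may have recovered.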